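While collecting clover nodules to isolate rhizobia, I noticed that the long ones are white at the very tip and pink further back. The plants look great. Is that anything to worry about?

No, that is just how healthy clover nodules look. They keep growing from the tip, so the white end holds the meristem and newly infected cells, while the pink region contains leghemoglobin and is fixing nitrogen. Older ones may also turn green or brown at the base.

Those firm, pink nodules are the ones you want for isolation.

1. Wash them and cut them off with a little root attached, so that sterilant can't enter through a wound.
2. Dip them in 70% ethanol for 30 seconds, then in 2 to 3% sodium hypochlorite for two to three minutes, and rinse five or six times in sterile water. Plate some of the last rinse to check the sterilization.
3. Crush each nodule whole in a drop of sterile water. Keep the white end, because many of the bacteria able to grow are in infection threads just behind the tip.
4. Streak on yeast mannitol agar with Congo red and incubate at 28 °C in the dark for three to five days.
5. Restreak single, gummy, whitish colonies that take up little dye.

If nothing grows, shorten the bleach step to a minute, as small clover nodules are easy to oversterilize.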